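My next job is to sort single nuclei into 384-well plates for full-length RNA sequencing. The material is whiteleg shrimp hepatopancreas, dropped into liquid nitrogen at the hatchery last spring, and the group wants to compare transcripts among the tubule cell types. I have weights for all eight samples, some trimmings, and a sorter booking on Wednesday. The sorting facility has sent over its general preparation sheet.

Plates need intact nuclei just as droplets do. Thawing this tissue in buffer already sets them free, so the usual Tween-20 could wreck them before they reach the sorter. I will thaw it directly in cold, detergent-free salt-Tris, mince for a minute and pipette for another, with no lysis wait. Passing it through 40 µm and then 20 µm strainers will protect the nozzle. Support for this is qualitative, so I will inspect stained nuclei from the trimmings first, and work the tissue harder only if some remain trapped.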